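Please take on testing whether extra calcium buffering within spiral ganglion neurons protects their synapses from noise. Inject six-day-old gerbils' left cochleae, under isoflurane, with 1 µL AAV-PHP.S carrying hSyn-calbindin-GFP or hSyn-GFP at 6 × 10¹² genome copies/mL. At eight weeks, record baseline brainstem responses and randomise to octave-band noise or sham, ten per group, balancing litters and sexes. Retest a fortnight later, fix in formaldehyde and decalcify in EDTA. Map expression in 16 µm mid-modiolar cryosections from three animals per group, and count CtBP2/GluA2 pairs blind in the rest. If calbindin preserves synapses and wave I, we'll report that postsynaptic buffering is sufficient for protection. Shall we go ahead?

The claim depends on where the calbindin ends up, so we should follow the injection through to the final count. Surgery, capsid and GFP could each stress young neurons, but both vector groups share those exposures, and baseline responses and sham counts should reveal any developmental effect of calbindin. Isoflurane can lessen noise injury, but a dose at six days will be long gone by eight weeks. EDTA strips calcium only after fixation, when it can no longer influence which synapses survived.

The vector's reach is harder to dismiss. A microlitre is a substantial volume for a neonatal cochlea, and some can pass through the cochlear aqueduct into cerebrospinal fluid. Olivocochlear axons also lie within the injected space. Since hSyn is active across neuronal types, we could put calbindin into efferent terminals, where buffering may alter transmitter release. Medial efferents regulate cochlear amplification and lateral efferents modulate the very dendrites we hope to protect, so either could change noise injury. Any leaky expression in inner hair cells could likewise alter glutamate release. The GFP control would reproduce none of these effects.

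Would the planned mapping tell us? A 16 µm mid-modiolar section samples plenty of ganglion neurons, but it cuts across the single row of inner hair cells and catches only one or two at each crossing. Seeing no label in so few cells would say little. We would really be trusting hSyn, whose preference for neurons need not hold with six billion genome copies in a pup's cochlea. Hair cells concern me more than efferents, because they sit close to the full dose and their calcium-driven glutamate release helps cause the very injury we are scoring.

Before the noise study, I would inject a few pups with the calbindin vector and examine them at eight weeks. Cut sections about 200 µm thick, perpendicular to the modiolus, to show rows of hair cells with their neurons, and count labelled cells of both types in each turn. A choline acetyltransferase stain of the same animals' brainstems covers the efferents. We proceed if expression is essentially confined to ganglion neurons. If hair cells are labelled too, we need targeting shown to spare them before claiming postsynaptic protection.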